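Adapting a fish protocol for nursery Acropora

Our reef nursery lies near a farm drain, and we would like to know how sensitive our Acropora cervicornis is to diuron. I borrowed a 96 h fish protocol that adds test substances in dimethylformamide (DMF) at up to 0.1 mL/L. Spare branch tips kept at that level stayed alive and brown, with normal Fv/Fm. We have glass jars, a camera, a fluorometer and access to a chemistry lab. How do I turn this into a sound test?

Best answer: Being alive and brown does not mean your tips were unstressed. In Montipora digitata, less DMF than you used can bring the digestive threads (mesenterial filaments) out of the polyps, whereas many times more can leave survival, tissue, colour and Fv/Fm looking fine. This is known from just one clone, so your Acropora could differ. You can avoid the issue by letting seawater dissolve the diuron.

Put more diuron than will dissolve into a glass flask of seawater and stir at test temperature for 48 h or longer. Let it stand for at least an hour. With a glass pipette, take the middle 80%, keeping clear of solids. This is the strongest treatment available. Dilute it with seawater, using a wide pilot series to choose the steps, as bleaching can occur far below lethal levels.

Give each tip its own jar, with six per group, including seawater controls. Move them into new solutions at 48 h. Have fresh and used water analysed, and change it more often if the loss tops 20%. When 100 × measured/nominal is outside 80–120%, work with mean measured concentrations.

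If you are required to use DMF, aim for no more than about 6 µL/L, matched across treatments, and add a solvent control. Borrow a stereomicroscope and count tips with ejected filaments or deeply retracted polyps. Untreated corals occasionally do this too, so compare the two controls. Higher counts with DMF call for less solvent and a warning about possible confounding.

Quantify bleaching as the rise in greyscale brightness between standardized photographs, rescaled across all tips as 100 × (value − minimum)/(maximum − minimum). The following checks were proposed for Montipora, so confirm that they suit your species. Copper at 38 µg/L nominal (80 µg/L CuCl₂) should bleach tips without changing survival or Fv/Fm. Negative controls should start at Fv/Fm of 0.45 or above, with no deaths, at most one tip losing tissue and at most 30% scaled bleaching.

Finally, judge sensitivity by whichever is lower, the bleaching EC50 or the LC50.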